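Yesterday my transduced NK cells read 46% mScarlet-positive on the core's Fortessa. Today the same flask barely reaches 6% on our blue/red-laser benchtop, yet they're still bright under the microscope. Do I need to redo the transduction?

No, your transduction is almost certainly fine. The benchtop lacks the right laser. mScarlet absorbs best at about 569 nm, so the 561 nm laser fitted to many Fortessas excites it well, whereas 488 nm excites it weakly and the red laser essentially not at all. Your 6% is probably just the brightest cells clearing background. A real overnight fall from 46% wouldn't fit with such a stable protein or with what you see under the microscope.

- To confirm, run one sample on both instruments on the same day, with untransduced NK cells to set the gates. On the Fortessa, use yesterday's settings, typically 561 nm excitation with a 586/15 or 610/20 filter.
- If you must use the benchtop, check that you're reading the PE channel, around 585/40. Plotting PE against FITC helps separate dim positives from the autofluorescence diagonal, but treat the result as a minimum.
- If the construct also encodes a CAR or surface tag, stain that with an APC or Alexa Fluor 647 reagent, which your red laser will read well.

Only if the Fortessa also shows a decline over several days would I suspect that yesterday's figure included protein carried over with the vector, which mainly matters in the first few days after transduction. Otherwise, carry on with this flask, and ask for a 561 nm laser if you book a sort.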